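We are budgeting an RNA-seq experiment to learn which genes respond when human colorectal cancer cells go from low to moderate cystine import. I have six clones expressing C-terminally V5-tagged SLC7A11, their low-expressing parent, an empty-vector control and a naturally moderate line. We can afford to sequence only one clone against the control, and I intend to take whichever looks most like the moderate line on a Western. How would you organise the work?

Your gene list will depend on how much cystine the chosen clone imports, so establish that before making libraries. Low-expressing human cancer cells supplied with C-terminally tagged SLC7A11 can require more transporter than a naturally moderate line to achieve comparable uptake, even though blots rank unmodified lines reasonably well. A lookalike clone could import too little, and you might read a short gene list as evidence that moderate import changes little. The gap isn't established for every host, so let your own cells' uptake decide.

First, shortlist clones across the expression range, including those that look too intense on the Western.

Next, assay [14C]cystine uptake in unstressed clones, parent, vector control and moderate line on the same day, with erastin wells to verify specificity. Normalise counts to lysate protein and divide by the parental value.

Then identify the clone whose fold uptake agrees with the moderate line's, allowing it a stronger band, and record that figure in the sample metadata.

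Send replicate cultures of that clone and the vector control for sequencing.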